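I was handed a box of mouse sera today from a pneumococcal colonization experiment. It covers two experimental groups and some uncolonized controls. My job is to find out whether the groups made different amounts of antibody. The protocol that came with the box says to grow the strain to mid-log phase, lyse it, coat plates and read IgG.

What did these mice actually encounter? Their bacteria grew as aggregates and biofilms, so a broth culture may be short of the proteins their antibodies recognize. That could shrink my signals and flatten a real difference. I need a second coating made from washed 24-hour biofilms. I'll stain with crystal violet first, and bring in a strong biofilm former if ours is weak. Then I'll match lysis and protein loading and run the whole box on both preparations. The gain isn't guaranteed, but I won't write "no difference" until I've seen both.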